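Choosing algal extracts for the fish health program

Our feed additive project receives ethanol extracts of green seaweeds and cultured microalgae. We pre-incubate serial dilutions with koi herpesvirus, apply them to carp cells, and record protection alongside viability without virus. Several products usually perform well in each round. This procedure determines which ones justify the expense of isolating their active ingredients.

1. Determine pheophorbide A in every product by HPLC at 650 nm with an authentic reference. Algal chlorophyll yields this antiviral pigment, and traces can dominate a simple protection ranking even without deliberate illumination.
2. Measure the pure pigment's dose response three times independently, matching virus, cells and lighting. Fit P(c) = c^h / (EC50^h + c^h), where h describes steepness. Evidence is limited and mixed across labs, so this checks whether the effect applies here.
3. Set c to dose times pigment mass fraction, and deduct P(c) from measured fractional protection. The difference is the activity still needing an explanation.
4. Use the lowest strongly protective, non-toxic dose in a dose-dependent series. Dilute if predictions approach 100%, because other ingredients cannot show above that ceiling.
5. Shortlist products above 80% protection whose surplus exceeds both assay and prediction uncertainty combined. Rank by surplus, which preserves useful products that also contain pigment.
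6. Recalculate after ethyl acetate and water partitioning and after fractionation, since separation redistributes the pigment. Test purified candidates, because related pigments or synergy can also produce a surplus.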